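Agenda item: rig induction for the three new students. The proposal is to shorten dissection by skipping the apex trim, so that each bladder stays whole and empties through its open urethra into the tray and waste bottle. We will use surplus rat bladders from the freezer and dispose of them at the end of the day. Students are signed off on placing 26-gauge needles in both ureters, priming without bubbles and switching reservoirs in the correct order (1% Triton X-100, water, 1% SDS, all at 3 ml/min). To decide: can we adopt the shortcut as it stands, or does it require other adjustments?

With the apex left on, everything entering through the ureters has to leave through the urethra. A rat bladder holds roughly a milliliter, so at 3 ml/min a sealed one would distend within seconds and soon leak or push out a needle. Here, though, the urethra is open and drains to the tray. Thawed tissue has no active sphincter tone, and the flow is modest, so there is little reason to expect much pressure to build. An accidental kink would show itself as obvious swelling in front of the students.

A whole bladder may also exchange fluid differently from a trimmed one. Some solution could linger in the dome, blurring the change from Triton to water to SDS, and the wall might decellularize unevenly. That would matter if you were making scaffolds for reseeding or comparing them with earlier preparations. These bladders go in the waste at the end of the day, so residual cells, retained detergent and freezing damage affect no result. Carryover creates no hazardous reaction between those solutions either, and the effluent still ends up in the waste bottle.

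The remaining question is whether the students lose anything they are being assessed on. Needle placement happens at the ureters, which join near the bladder neck, well away from the apex. Priming without bubbles depends on how they handle the tubing and needles, and the reservoir order is the same whichever way the fluid exits. All three skills are therefore practiced and observed in full. They won't practice the trim itself, but it is not part of this sign-off. Thawed ureters can be fragile and awkward to cannulate with a 26-gauge needle, although that would be equally true with the apex removed.

The shortcut saves dissection time while preserving both an outlet and everything the induction is meant to teach. I would minute it as adopted as it stands, with no other adjustments.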